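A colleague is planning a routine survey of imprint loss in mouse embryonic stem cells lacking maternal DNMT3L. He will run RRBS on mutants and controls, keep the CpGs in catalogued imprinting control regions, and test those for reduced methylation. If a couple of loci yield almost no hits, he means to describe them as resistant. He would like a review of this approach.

A low count would not justify "resistant". At some imprinted loci in these cells, about half to nearly all of the hypomethylated CpGs detected by RRBS sit between or just past the catalogued regions. His first filter deletes that evidence before it is tested.

He should reverse the order, testing CpGs across the genome and then examining each region with its gaps and flanks. Adjoining hits that sink from around 50% to very low methylation belong in the score. He should merge or lengthen intervals to capture them, document each edit, and classify loci on the new boundaries.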